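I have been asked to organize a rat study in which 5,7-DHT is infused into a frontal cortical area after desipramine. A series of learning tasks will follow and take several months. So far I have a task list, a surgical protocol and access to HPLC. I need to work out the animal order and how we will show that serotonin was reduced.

First I must reserve a separate set of lesioned rats and shams, operated on exactly like the rest, for collection when the decisive task starts. That task should come early.

Waiting until the end could cost me the whole effect. Orbitofrontal serotonin can be about 80% down at three weeks yet back at sham level after three months, probably because surviving neurons regrow axons. In medial prefrontal cortex I would expect only a partial return. Terminal checks suit intraventricular infusions, which also damage cell bodies.

I will therefore size the early groups using 16 × (SD/difference)² + 1 each, for 80% power at two-sided 0.05, taking our own SD and the early deficit and adding spares. For selectivity I need noradrenaline, dopamine and nearby cortex, all tested as raw concentrations against shams.

This validates our procedure without proving each rat's lesion. Nobody gets dropped for normal final serotonin. Since the time course is thinly documented, I will pilot our dose and add a later collection if we need to claim lasting depletion.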